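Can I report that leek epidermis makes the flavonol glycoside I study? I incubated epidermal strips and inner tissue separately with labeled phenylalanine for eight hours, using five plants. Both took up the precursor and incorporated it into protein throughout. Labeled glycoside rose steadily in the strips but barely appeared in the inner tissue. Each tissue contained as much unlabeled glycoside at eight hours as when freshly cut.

A quick reading could mistake a producer for an inactive tissue if it lost its product during incubation, as lupin peels do. That would call for labeling whole leaves and peeling at harvest. Your tissues both kept their unlabeled glycoside and stayed active, so the ordinary comparison holds.

Normalize labeled glycoside to tissue mass and an internal standard, then compare accumulation rates, paired by plant. The strips had no neighboring tissue to import from. You can report that they make the compound, and outproduce inner tissue under these conditions.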